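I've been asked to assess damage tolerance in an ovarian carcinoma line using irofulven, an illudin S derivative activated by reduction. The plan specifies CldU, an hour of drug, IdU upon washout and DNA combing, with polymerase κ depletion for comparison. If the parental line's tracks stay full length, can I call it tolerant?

I'd be judging a process with several steps at one early moment, when "not yet" reads as "never". Leaves engineered to make bioplastic seem unproductive if harvested as early as fluorescent reporters are, though they can yield polymer after a second gene delivery and a later harvest, probably in part because it accumulates slowly. My IdU pulse could likewise come before the slowing, and I'd credit the line with tolerance it lacks.

With illudin S, the effect grows for hours after washout, probably through delayed lesion formation, so IdU should wait about three hours. For irofulven I can only suspect this. I'll keep CldU before treatment and pilot drug-free gaps of zero, one and three hours, each with vehicle. I'll give up joined tracks, compare median lengths, and use the shortest gap that clearly separates depleted from parental cells.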